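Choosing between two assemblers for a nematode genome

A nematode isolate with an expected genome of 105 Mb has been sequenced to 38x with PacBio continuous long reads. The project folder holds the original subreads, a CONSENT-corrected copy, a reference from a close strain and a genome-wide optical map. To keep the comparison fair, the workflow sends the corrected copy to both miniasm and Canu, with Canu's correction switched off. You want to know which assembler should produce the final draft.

A ranking from this workflow could blame Canu for damage caused by its input. At around 100 Mb, substituting CONSENT for Canu's correction can lower NGA50 by a factor of ten to thirty. On real reads, expect contigs of tens of kilobases and perhaps a third of the genome missing, even when miniasm does well.

1. Run Canu on the original subreads with correction enabled. This change matters most.
2. Run miniasm twice, once on corrected reads and once on raw reads followed by polishing. Prior correction can fragment miniasm assemblies too, while unpolished contigs retain read errors.
3. Rank these complete pipelines on the full real dataset. Small genomes can conceal the incompatibility, and simulations can flatter Canu. Miniasm may still win.
4. Measure NGA50, misassemblies and base accuracy. Divide both total length and length in contigs over 50 kb by 105 Mb. Both ratios should be near one.
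5. If an existing Canu run has collapsed, restart from raw reads before tuning. Residual errors may be failing its stricter filters, but that explanation is untested, as is loosening them.

If you keep the miniasm assembly of corrected reads, use the map as follows.

1. Digest the contigs computationally and align them to the map, retaining even low-scoring placements. Single reads have too few cut sites.
2. Number the map fragments in order, chromosome by chromosome.
3. Label each read with the fragments its best contig alignment spans, leaving it unlabeled if that contig is unplaced.
4. Renumber within chromosomes to close gaps from unused labels.
5. Reassemble in Kermit with label propagation disabled, since propagation can lose sequence.

Expect a modest gain at best, and confirm it against the unguided draft because real maps contain errors. Support for all these expectations is narrow and does not extend to HiFi or Nanopore reads.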